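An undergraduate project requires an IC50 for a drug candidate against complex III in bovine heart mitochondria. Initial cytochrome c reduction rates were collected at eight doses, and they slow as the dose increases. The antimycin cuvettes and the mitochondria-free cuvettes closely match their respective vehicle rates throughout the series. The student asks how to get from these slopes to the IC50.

Subtract the antimycin rate and fit the dose response as usual. The total T contains enzyme activity plus background, estimated by the antimycin rate B, so activity is S = T − B and ΔS = ΔT − ΔB. A redox-active compound can mimic inhibition by raising B while T stays constant. Here B is unchanged across doses and the enzyme-free controls show no compound effect. Hence ΔB is about zero, and the loss in S reflects the slowing total. Calculate 100 × S/S(vehicle), fit it against log concentration, and read off the dose giving 50% activity.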